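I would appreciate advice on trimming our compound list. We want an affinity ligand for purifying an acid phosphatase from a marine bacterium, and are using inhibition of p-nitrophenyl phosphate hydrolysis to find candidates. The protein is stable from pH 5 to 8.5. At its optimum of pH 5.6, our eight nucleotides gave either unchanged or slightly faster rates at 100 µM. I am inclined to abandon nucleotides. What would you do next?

Assay all eight at pH 8 alongside pH 5.6 before abandoning any. Inhibition can be hidden at the acidic optimum, and even a stimulator there may inhibit in mild alkali. Use phosphate-free Tris, adding enzyme or time to obtain a measurable linear rate. Stop with NaOH, read at 405 nm and compare blank-corrected rates with vehicle at the same pH. Pursue any reproducible inhibitor, and try column binding at the pH where it works. The precedent for reversal is narrow, so let this comparison decide whether your nucleotides stay.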